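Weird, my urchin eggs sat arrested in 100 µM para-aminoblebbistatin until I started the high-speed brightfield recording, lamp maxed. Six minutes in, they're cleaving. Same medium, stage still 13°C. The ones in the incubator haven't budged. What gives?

My best bet is that the light released the block. Although para-aminoblebbistatin is described as photostable, several minutes of intense white light can restart cleavage in urchin eggs, apparently by inactivating the drug. Arrested eggs already have myosin gathered at the equator, which is probably why they furrow so quickly.

- To check for drug loss, illuminate some drug-containing medium alone, cool it to 13°C, and see whether it blocks fresh zygotes in the dark as well as unlit medium does. Check the vial too, since ordinary blebbistatin is readily inactivated by blue light.
- Heat could contribute, since the stage can read 13°C while the illuminated spot is several degrees warmer. Put a fine thermocouple in a matching dish under the same illumination for ten minutes. Also warm some arrested eggs by 3 to 5°C in the dark. If they cleave, heat is enough to explain it.
- If you moved the eggs into a chamber, leave a second one on the stage unlit. Cleavage there suggests dilution or drug loss into oil or silicone, so switch to glass and a larger volume.

For the next recording, start with eggs kept dark and turn the lamp down. Close the field diaphragm to the area you need, trade lamp power for camera gain or binning, and shutter between bursts. Try a heat filter plus a red filter, or a red LED. Safe wavelengths and exposures are uncertain, so test your settings against treated siblings kept dark. If eggs still escape in dim light at a measured 13°C, make fresh stock and compare 100 and 150 µM with matched DMSO controls.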